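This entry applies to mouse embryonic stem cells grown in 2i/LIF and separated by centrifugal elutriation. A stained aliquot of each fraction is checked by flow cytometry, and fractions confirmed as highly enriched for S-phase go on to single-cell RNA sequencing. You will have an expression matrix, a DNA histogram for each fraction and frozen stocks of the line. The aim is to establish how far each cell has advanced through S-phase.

Do not filter these fractions by Seurat's default phase labels. CellCycleScoring assigns G1 whenever both scores are negative. Zero-centered scores would give about a quarter G1, but control genes are only coarsely matched, and more than half of true S-phase cells can receive that label. The few S calls tend to be early S, and the few G2/M calls late S. The problem arises in scoring, so elutriation offers no protection.

1. Collect fresh S-phase cells and G1 controls from your own line, because progression markers transfer poorly between systems.
2. Lyse each cell with carboxylic acid magnetic beads and use the supernatant for full-length RNA-seq. The beads retain chromatin, giving both measurements from one cell.
3. Amplify the DNA and sequence about four million reads per cell. Count them in 40–80 kb bins, widening these at low coverage to reduce noise.
4. Correct against the G1 controls to remove coverage bias, then use a two-state hidden Markov model to identify replicated bins.
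5. Exclude X, abnormal chromosomes and blacklisted regions, which can distort copy number. Calculate 100 × replicated bins / analyzed bins. This score matters most, because it stages cells independently of RNA.
6. Retain scores of 10–90%, since the extremes are hard to distinguish.
7. Fit each gene's log expression against the score with a generalized additive model, which allows curved trends. Require a false discovery rate of 0.01–0.05 and TPM of at least 1 in at least 20% of cells to remove unreliable genes.
8. Build a diffusion map from those genes and confirm that it follows the score. To guard against overfitting, check that Plk1 rises along it in independent cells of the same type.

Use these markers only within S-phase. Exact mislabeling rates and behavior in mixed-phase fractions are not established, so compare labels with each fraction's histogram.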